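**Unexplained differences between lines**

A surplus of inactive-X reads in Hi-C, a method that sequences DNA contacts, is easily mistaken for a gained chromosome. Yet it can occur at normal copy number, possibly because folding affects contact recovery. Even dividing by the parental line can fail, since folding varies between clones. Standard controls miss contributors that differ between samples.

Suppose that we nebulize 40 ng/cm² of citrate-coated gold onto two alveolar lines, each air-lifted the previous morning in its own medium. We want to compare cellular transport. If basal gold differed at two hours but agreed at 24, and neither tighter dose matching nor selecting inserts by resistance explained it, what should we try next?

Those controls likewise leave each sample's own contribution uncontrolled, so it may be read as transport. Basal gold corresponds to the reads, and self-made surface liquid to folding. Layers can differ severalfold, and a deeper one, by diluting and distancing particles, probably imitates slow cells. No validated correction exists, so test it directly.

1. At exposure time, pipette the liquid from ten unrinsed spares per line.
2. Calculate depth in µm as 10 × volume (µL) / area (cm²), and add the nebulized depth. Image layers below 10 µm confocally.
3. At both timepoints, assay surface liquid (two rinses), cells and basal medium separately.
4. If the deeper culture retains gold apically, equalize depths, recheck barriers and see whether the lag disappears.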